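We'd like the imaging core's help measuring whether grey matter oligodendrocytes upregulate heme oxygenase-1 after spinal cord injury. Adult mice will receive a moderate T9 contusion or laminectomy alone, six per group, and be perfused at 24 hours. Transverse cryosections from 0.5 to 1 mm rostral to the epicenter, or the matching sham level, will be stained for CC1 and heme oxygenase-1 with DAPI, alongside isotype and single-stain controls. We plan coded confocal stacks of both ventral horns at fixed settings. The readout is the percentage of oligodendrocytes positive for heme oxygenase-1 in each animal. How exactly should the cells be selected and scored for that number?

What does counting CC1 cells take for granted? It assumes that CC1 marks only mature oligodendrocytes. That works reasonably in healthy tissue. Does it hold in injured grey matter? I am less sure. The antibody recognises Quaking 7, and astrocytes also express Quaking proteins. Some reactive astrocytes can stain with CC1.

Why would that matter here? Heme oxygenase-1 is strongly induced after injury in microglia, macrophages and astrocytes. Even a few of those cells accepted as CC1-positive could produce an apparent rise confined to the injured group. At 24 hours, this close to the epicenter, I expect activated glia and incoming myeloid cells. Their processes can also lie against oligodendrocyte cell bodies. Would the controls catch it? No. Isotypes and single stains test background and bleed-through, not cell identity.

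Are other risks larger? Blood autofluorescence should show in the controls, and red cells lack nuclei. Coding and fixed settings limit observer bias. Oligodendrocyte death changes the denominator, so the result describes survivors.

I think misidentification is a real risk, though I cannot predict its size. I would add nuclear SOX10 as a lineage marker and not select on CC1 alone.

Outline both ventral horns in about four evenly spaced sections per mouse. With the heme oxygenase-1 channel hidden, mark every intact DAPI nucleus that is SOX10-positive and surrounded by CC1 cytoplasm. Count each once, within a fixed depth of the stack. Then reveal the channel and measure its intensity in that cell's perinuclear cytoplasm. Call it positive only if signal lies within the cell across consecutive planes and exceeds one locked threshold, such as the 99th percentile of equivalent cells in injured isotype sections. Divide positive cells by all selected cells for each mouse, and compare the six values per group.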